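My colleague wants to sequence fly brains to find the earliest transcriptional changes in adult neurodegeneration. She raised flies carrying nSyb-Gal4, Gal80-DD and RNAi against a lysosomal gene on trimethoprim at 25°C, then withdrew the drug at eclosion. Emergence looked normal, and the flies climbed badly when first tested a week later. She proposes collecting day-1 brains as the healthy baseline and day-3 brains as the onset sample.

That baseline may already be diseased. Trimethoprim-stabilized Gal80-DD restrains nSyb-Gal4 only partially at 25°C, so the earliest changes could have happened in larvae. Before sequencing, she should repeat the crosses on 1 mM trimethoprim at 18°C, switching to plain food at 25°C upon eclosion. She should require control-level climbing on day 1 and examine lysosomes in larval and day-1 neurons, since emergence and reporters can overlook leak. Repression may remain incomplete for her line, so she should also sequence age-matched controls and choose the onset sample from the new time course.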